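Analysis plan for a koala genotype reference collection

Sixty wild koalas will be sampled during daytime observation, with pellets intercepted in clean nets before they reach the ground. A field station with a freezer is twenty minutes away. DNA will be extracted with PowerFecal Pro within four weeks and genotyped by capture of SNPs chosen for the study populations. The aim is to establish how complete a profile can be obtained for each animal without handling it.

DNA will come from pellet washes, because freezing untreated pellets for later shaving leaves about two thirds of loci uncalled and would understate what droppings can provide. At the station, within two hours of defecation, each pellet will be inverted 10 times in 800 µL of CD1 lysis buffer and removed. The wash will be frozen immediately at −20°C until extraction.

The primary outcome will be the fraction of loci uncalled, expected to be about a sixth and close to that for tissue. Accuracy will be assessed separately against a second washed pellet from the same animal.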